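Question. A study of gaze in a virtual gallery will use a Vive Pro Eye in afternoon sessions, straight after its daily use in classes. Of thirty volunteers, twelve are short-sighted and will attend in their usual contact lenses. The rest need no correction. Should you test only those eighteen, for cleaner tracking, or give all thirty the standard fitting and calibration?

Model answer. Vision correction adds something between eye and instrument, and anything added to a tight space may displace the parts around it. In this headset, glasses can push the rubber light-blocking flaps over the infrared illuminators, sometimes leaving the view clear. That probably explains some failed calibrations, and is why glasses wearers are fitted with the flaps folded down and the headset warmed against fog.

Moving a flap takes a frame, however, and these volunteers will wear contact lenses, which never touch the rubber. Contact wearers also track about as well as people needing no correction, without the loss of accuracy and precision that glasses bring. Excluding them would sacrifice twelve participants for nothing. Test all thirty, and fit, calibrate and validate as usual.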